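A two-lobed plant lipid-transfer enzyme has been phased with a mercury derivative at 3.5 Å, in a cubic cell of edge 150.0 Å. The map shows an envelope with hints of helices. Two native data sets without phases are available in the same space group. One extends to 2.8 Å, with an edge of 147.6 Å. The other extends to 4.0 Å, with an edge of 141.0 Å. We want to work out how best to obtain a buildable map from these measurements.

Each crystal's amplitudes sample the Fourier transform of its molecules at points fixed by its lattice. Changing the cell moves those points, so a second crystal adds constraints on the same molecular density. An identical cell adds few.

To use these constraints, we require ρ₂(Rx + t) = ρ₁(x) for every point x inside the mask, where R and t describe one rigid motion. Averaging then reinforces shared signal and suppresses noise.

If the lobes move relative to each other, no single R and t satisfy this equation. That is the risk when the sharpest crystal has shrunk by around 6%, and it would justify starting with a closer, weaker crystal.

Here, however, the 2.8 Å crystal differs by only 2.4/150 = 1.6%, while the 4.0 Å crystal differs by 6%. The sharpest partner is also the closest, so choose it as usual. Index consistently, mask the density-modified map and refine a near-identity operator. Alternate averaging with recombination against each crystal's amplitudes, extend the phases to 2.8 Å, then build and check Rfree.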